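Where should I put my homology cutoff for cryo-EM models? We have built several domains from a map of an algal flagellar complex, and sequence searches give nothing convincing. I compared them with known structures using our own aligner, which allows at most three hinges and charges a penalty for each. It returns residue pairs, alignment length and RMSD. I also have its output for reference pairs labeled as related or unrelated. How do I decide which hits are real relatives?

Best answer: Recalculate the RMSD before choosing any cutoff. A value measured after hinge movements flatters unrelated domains, since they too contain similar short pieces that fit well when moved separately. Your cap and penalty do not cure that.

Keep the N residue pairs, throw away the hinge transformations, and fetch those Cα positions from the models as originally built. Center both sets and fit a single least-squares rotation R, with outlier rejection off. Then RMSD = √(Σ‖aᵢ − Rbᵢ‖²/N), where aᵢ and bᵢ are the centered positions. A wrong overall arrangement now shows up as a large value.

Process your reference pairs likewise and score them as s = RMSD − mN, with low scores favoring homology. Tune m and the cutoff to exclude the most unrelated pairs while keeping, say, 90% of relatives. I can't tell you how much you will gain, so compare both RMSD versions at equal sensitivity on superfamilies left out of tuning.

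Inspect hits with large hinge motions, which may be unfairly rejected. Unrelated domains sharing a fold may still pass.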